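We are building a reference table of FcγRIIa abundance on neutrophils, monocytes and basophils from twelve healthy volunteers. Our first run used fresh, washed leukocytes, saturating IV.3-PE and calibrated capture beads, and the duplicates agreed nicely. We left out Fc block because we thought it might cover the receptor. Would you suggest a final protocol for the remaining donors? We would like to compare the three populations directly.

Your basophil figure is the one at risk. IV.3 favors FcγRIIa but picks up FcγRIIb at saturating doses. Basophils have roughly ten times more IIb than IIa, so binding just a tenth of it would about double their count, with duplicates still agreeing. Neutrophils and monocytes should shift little.

Make 2B6 pre-blocking part of all measurement tubes, and repeat the first run:

1. Hold cells on ice with azide and add Human TruStain FcX. It can be used without losing specific detection, though it cannot stop the cross-reaction.
2. Give them about 15 minutes with unlabeled, aglycosylated anti-FcγRIIb 2B6 N297Q at 10 µg/mL.
3. Add saturating IV.3 and gating antibodies directly, incubate for 20 minutes and wash cold.
4. Convert signals with that day's log-log bead curve, subtract converted fluorescence-minus-one background, and tabulate antibody-binding sites.

Experience elsewhere is mixed, so include a B-cell marker and compare tubes with and without 2B6. Look for B cells near background and steady monocytes, increasing 2B6 if necessary. Make the same comparison for your Fc block.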